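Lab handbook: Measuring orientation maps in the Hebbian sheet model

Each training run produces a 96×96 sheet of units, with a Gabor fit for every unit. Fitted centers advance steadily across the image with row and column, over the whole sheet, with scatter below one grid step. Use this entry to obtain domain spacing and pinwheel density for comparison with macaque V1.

1. Decide whether the sheet can stand in for cortex. A grid misleads when distant clusters view the same image location, as in topographic ICA, because its domains can vanish once units are plotted at their receptive-field centers. Our centers follow row and column throughout, so replotting would give the same map. Analyze the grid directly.

2. Mask poor Gabor fits, since unreliable orientations can create false pinwheels.

3. Color the grid by orientation θ on a cyclic scale, because 0° and 180° are the same orientation.

4. Form z = exp(2iθ), subtract its mean, and compute its radially averaged power spectrum. The peak marks the dominant repeat, so take its wavelength as the domain spacing Λ.

5. Sum the wrapped orientation changes around each square of four units. Count a pinwheel wherever the total is ±180°, since every orientation then occurs once around that point.

6. Multiply the count by Λ² and divide by the analyzed area. This density has no units, so it can be compared directly with macaque values.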